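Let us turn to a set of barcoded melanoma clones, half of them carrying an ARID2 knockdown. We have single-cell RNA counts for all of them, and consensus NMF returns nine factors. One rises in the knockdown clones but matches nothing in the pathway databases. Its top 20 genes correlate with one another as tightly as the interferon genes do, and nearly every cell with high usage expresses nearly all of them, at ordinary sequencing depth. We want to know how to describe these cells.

Now, when an unannotated factor also has weakly coexpressed genes, it may be pooling cells that each switch on something different. You would then compare cell-cell similarity and the link to clone dispersion against factors from shuffled data before naming it. But look at what we have. These genes rise together, in the same cells, as tightly as a known program. The cells do share a state, and the databases simply have no entry for it. So proceed as usual: name the program after its leading genes, and compare its usage between knockdown and control clones.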